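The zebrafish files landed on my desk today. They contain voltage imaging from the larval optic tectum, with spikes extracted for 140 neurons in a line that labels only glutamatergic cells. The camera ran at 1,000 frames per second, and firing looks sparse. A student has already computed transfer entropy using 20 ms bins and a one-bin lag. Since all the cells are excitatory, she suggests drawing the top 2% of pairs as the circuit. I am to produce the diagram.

What catches my eye is that these scores have no sign. A glutamatergic label doesn't guarantee positive correlations, and transfer entropy is just as happy when a spike forecasts a pause. Much of her top 2% could be anticorrelated pairs, which are usually unconnected.

I also have millisecond frames. If spike timing holds up and delays vary, one fixed lag could make real synapses look negative, so I'll begin by scanning at 1 ms for each pair's cross-correlation peak.

At that lag I'll recompute the score and tabulate source and target states, writing 1 for a spike and 0 for none. The counts give me n11·n00 − n10·n01. I'll note how much of the tail falls below zero and keep only pairs above it, without labeling the others inhibitory. If many fall below, this should matter more than any background adjustment, possibly giving severalfold more edges at equal precision.

The support comes from simulations and doesn't cover signing combined with scanning. I'll build a tectum-like model with known connections to check both and to choose the cutoff.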